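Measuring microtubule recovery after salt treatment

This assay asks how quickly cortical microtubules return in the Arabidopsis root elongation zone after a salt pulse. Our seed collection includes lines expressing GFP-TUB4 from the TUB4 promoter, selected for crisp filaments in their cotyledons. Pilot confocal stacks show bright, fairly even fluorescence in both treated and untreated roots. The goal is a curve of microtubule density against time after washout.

Rebuild the reporter as GFP-TUB4 T166A before collecting the time course. The wild-type fusion labels shoot microtubules but stays cytosolic in roots, so even an intact array can look depolymerized.

1. **Keep the native promoter.** About 1.5 kb upstream of the TUB4 start codon is enough. Raising expression with 35S reduces seedling growth and survival.
2. **Fuse GFP to the N-terminus of full-length TUB4.** A cDNA in a standard vector works without introns or a special linker.
3. **Replace Thr166 with alanine, counting from tubulin's initiator methionine.** This is the decisive step, because it strongly promotes incorporation in roots. The fusion probably escapes phosphorylation, although that is unproven in plants. T166D behaves like wild type, and S314D and T366D make the fusion cytoplasmic.
4. **Screen about ten independent lines in untreated elongation zones.** Cotyledons do not predict root performance. Choose distinct filaments over a low background, with an old line alongside for comparison.
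5. **Check that GFP peaks coincide with anti-tubulin staining.** Include salt-treated roots, since staining distinguishes real polymer loss from poor labelling.
6. **Compare root elongation, skewing and cell-file twisting with untransformed seedlings.** Some markers cause helical growth, and reports of normal growth with this one are only qualitative.
7. **Measure density at each time point.** Draw a line across each cell and divide the number of crossing filaments by its length, which allows comparison between cells of different sizes. Plot salt-treated and mock-treated roots together.
8. **Confirm the recovery rate with an independent marker.** Normal dynamics have not been established for T166A. It also lacks a candidate regulatory site, so it cannot by itself show whether NEK6 or tubulin phosphorylation contributes to the response.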